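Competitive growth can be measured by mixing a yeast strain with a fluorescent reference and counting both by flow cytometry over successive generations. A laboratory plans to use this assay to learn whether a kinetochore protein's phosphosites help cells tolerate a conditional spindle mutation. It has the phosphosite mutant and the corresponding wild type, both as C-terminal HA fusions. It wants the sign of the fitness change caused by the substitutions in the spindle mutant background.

Start from what contributes to each measurement. In the spindle mutant, let b be baseline log fitness, m the effect of the substitutions, t the effect of the tag, and c any effect requiring both.

| Allele | Log fitness |
|---|---|
| Untagged wild type | b |
| Tagged wild type | b + t |
| Untagged mutant | b + m |
| Tagged mutant | b + m + t + c |

Subtracting the tagged wild type from the tagged mutant gives m + c. If c opposes m and is larger, the sign reverses, even when t is zero. Replication cannot separate these terms. Such a reversal is suggested by net1-6cdk, which suppresses mitotic exit mutants when untagged but reportedly worsens them with TEV-9Myc, although that evidence covers one allele and is partly unpublished.

Only the untagged pair isolates m. Therefore, amplify the substitutions without HA, install them scarlessly at the native locus, and sequence the whole gene, including its stop. Then cross and assay several independent segregants alongside single-mutant siblings, at temperatures allowing either gains or losses. Measuring all four alleles also gives c, which equals the tagged difference minus the untagged difference.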